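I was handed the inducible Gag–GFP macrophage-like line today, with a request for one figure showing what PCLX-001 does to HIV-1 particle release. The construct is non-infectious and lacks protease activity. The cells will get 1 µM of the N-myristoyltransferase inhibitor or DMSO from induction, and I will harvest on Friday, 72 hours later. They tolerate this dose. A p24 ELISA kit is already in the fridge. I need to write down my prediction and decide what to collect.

I should predict more supernatant p24, perhaps threefold, with few or no particles. Unassembled Gag apparently escapes in soluble form, and the ELISA counts it, so the kit alone could suggest improved budding. That size is only a rough guide from one line. I will save cleared medium for "total supernatant p24", pellet the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot equal proportions. I will plot total, pelleted and cellular Gag relative to DMSO, letting the pellet answer the release question.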